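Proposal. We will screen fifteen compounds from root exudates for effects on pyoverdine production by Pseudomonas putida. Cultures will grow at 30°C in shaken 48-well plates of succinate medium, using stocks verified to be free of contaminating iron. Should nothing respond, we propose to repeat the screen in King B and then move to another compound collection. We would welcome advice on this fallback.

Review. Stray iron suppressing the pigment would be most readers' first worry, but your verified stocks answer that. My concern is that the fallback keeps the physical setup of the original attempt. If the setup is responsible for a failure, the next attempt will fail too and be mistaken for corroboration. Structural biologists meet this when a crystal and a computer model agree on a shape that a protein doesn't adopt in solution, probably because both favour the same alternative packing.

Your two media could similarly agree because both sit in wells, where limited oxygen may already curb production. You might then abandon a collection containing inhibitors. The evidence comes from one P. aeruginosa strain, so this is a possibility to test in your organism and plates.

Since compounds that are negative in two media in plates can still reduce pyoverdine in flasks, change the vessel first. Retest all fifteen in Erlenmeyers filled to one-tenth, at about 180 rpm, using your succinate medium and the highest screened doses compatible with normal growth. Include parallel plates, separate solvent controls and three biological replicates. Compare density-corrected responses between formats, and compare the controls too, since lower production in the plates would suggest that they are limiting.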